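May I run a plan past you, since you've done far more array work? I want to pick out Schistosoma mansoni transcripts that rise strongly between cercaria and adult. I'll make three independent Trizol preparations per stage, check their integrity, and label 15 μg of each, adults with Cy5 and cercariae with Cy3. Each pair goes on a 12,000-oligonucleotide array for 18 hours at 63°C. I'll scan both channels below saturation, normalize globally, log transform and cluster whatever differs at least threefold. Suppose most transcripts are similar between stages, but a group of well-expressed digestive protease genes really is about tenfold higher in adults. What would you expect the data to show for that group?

I'd expect those proteases to stand out clearly as adult-enriched on all three arrays, with log2 Cy5/Cy3 ratios around 3.3, perhaps somewhat lower because arrays tend to compress differences.

I do wonder about dye bias, since adults always get Cy5. But with most transcripts unchanged, global normalization will remove the overall imbalance between channels. What remains is usually under roughly twofold and is worst for faint spots, whereas your genes will be bright in adults and unsaturated. To pull a tenfold difference below your cutoff, the bias would have to exceed threefold against Cy5, which is implausible across a whole group. They should pass your filter comfortably and cluster together.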